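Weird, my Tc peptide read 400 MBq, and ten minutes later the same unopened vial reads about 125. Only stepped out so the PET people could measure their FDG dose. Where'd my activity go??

Your activity is almost certainly still there, and the dose calibrator has been left on F-18. Switch it back to Tc-99m and measure again. You should see about 392 MBq at the ten-minute mark, since decay only costs you 2%.

The chamber can't identify the isotope. It just converts current to activity using whichever factor is selected. F-18 produces roughly three times as much current per MBq, so technetium on that setting reads about a third of its true value, which fits your 125.

If the setting turns out to be right, check these in order:

1. Make sure the vial is out of its lead pot, the dipper is fully seated, and no shielding insert is in the well.
2. Read the empty chamber. If someone zeroed it with FDG nearby, it may be subtracting a false background, so clear the area and zero it again.
3. Measure the constancy source on its own setting. If that is off too, use another calibrator and tell whoever looks after this one.

Once the reading is back, carry on with the peptide as planned. If anyone drew a technetium dose on the wrong setting, remeasure it before use, because it would hold about three times the displayed activity.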